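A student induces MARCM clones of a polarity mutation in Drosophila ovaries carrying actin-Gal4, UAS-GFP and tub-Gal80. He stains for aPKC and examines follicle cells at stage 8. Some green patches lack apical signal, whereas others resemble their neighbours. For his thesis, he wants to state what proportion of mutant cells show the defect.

From stage 6 onward, this driver can produce GFP in follicle cells that still have Gal80, probably because repression no longer keeps up.

**1. Why might counting green cells mislead him?**

Non-mutant cells enter the denominator, so even a fully penetrant defect looks partial. He should stage chambers first and score those younger than stage 6.

**2. How can he gauge the error at stage 8?**

The leak is poorly documented, so he should measure the green fraction L in matched flies without FLP, alongside his experimental fraction G. The mutant fraction is roughly m = (G − L)/(1 − L), assuming equal leakage and that all mutants are green. If L were 0.2 and G were 0.5, complete penetrance would appear as m/G, or 75%.

**3. Does missing aPKC prove that a patch is mutant?**

No, because pipetting damage can remove both aPKC and nuclear markers. He needs a Gal4-independent clone marker, gentle needle dissection with fixation before pipetting, neighbouring twin spots, and identically treated controls incapable of making clones.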